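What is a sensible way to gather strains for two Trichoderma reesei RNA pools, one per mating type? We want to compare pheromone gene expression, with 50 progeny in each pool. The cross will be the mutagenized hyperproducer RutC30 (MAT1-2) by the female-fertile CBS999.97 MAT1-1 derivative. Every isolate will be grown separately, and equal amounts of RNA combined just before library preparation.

Best answer: People often fear that fast growers will take over a pool, but growing each strain separately deals with that.

The weak point comes earlier, where you must fill two equal groups from the live descendants of a mutagenized parent. Rearrangements and deleterious mutations can remove meiotic products selectively, so the population available for sampling may already be uneven.

Your MAT1-2 pool is the one that will suffer, though spore loss is only the likely reason. A hundred isolates would give roughly 73 strains for one pool and 27 for the other, so the second would represent far fewer backgrounds than intended.

Random viable progeny of this pair are only about 27% MAT1-2. Don't be reassured by talk of a MAT1-2 bias in good secretors, which is an increase over that minority share. Budget from the whole population: 185 isolates on average, or 224 for 95% assurance of 50. Divide by your establishment rate, and pick all germlings from water-agar plates sown with about 30 ascospores each. As the estimate is approximate, check it against your first 100 typed isolates and adjust the total.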